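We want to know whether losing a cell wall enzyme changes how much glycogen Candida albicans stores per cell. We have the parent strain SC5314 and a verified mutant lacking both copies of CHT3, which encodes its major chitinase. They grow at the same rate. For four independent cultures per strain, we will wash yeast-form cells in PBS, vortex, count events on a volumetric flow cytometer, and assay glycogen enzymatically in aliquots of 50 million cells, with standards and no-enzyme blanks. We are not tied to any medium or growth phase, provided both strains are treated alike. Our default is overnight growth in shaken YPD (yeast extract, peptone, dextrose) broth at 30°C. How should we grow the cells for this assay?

Glycogen per cell is the glycogen in an aliquot divided by the number of cells it contains. Standards and no-enzyme blanks address the numerator, while equal growth rates make a large difference in culture age unlikely. The denominator depends on each cytometer event being one cell.

If the mutant really stores more glycogen, 50 million mutant events will yield more glucose than 50 million parental events. The same result would appear with unchanged storage if mutant events simply contained more cells. That is expected here, because Cht3 digests septal chitin to release daughter from mother, and cells lacking it tend to remain in chains or clusters despite growing normally. Washing and vortexing will not reliably break these wall connections, and the cytometer records each cluster once. An average of three cells per mutant event, against 1.2 in the parent, would create an apparent 2.5-fold increase, reproducible across all four cultures. Gating on singlets would not help, since the excluded clusters would still enter the assay.

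Could growth conditions remove the problem? Stationary phase reduces budding, but does not supply the missing enzyme, and no medium can be assumed to restore separation. Treating both strains alike cannot cancel an error caused by the genotype. Overnight YPD remains suitable for producing yeast cells with measurable glycogen, so the correction belongs in the counting.

Grow both strains overnight in shaken YPD at 30°C, from matched inocula to a common harvest time, but stop equating events with cells. For each culture, count individual cell bodies in a haemocytometer, using calcofluor white on a sample of the assay suspension to reveal septa and applying one rule for buds. Use those counts to prepare the aliquots of 50 million cells.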